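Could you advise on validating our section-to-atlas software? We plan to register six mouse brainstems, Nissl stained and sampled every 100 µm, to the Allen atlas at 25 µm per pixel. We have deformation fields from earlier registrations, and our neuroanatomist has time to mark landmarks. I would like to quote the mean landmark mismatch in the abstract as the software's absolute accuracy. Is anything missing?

Every hand-placed landmark carries its own error, and your mismatch will include it. With accurately registered hindbrain simulated from this atlas, an expert can be roughly four times as far off as the software. Your ratio may differ, and duplicate marking would miss any consistent bias, so add one synthetic stack.

Cut the atlas volume obliquely, drop incomplete end slices and keep one slice per 100 µm. Randomly rotate each by under 2.5° and shift it by under 10 pixels in each direction. Apply your earlier deformation fields, change the contrast and store all transforms.

Have your neuroanatomist mark 20 scattered landmarks on it, blind to the transforms, and the same ones in your six brainstems. Register everything. For the synthetic stack, report annotator and software errors against the true mapping, alongside their combined mismatch.

Then compare the real mismatch with the synthetic annotator error. Similar values suggest you are near the annotator's limit. If the real value is much larger, inspect the overlays, and if it is clearly smaller, revise the simulation.

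In the abstract, describe the real figure as combined error, and the software-only figure as simulated and probably optimistic.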